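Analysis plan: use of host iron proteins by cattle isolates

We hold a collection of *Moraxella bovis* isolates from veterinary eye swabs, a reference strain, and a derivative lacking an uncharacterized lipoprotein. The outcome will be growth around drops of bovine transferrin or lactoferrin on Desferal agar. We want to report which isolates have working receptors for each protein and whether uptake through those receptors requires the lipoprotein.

**Rule for usable conditions.** A Desferal concentration will qualify only if the reference strain grows strongly on a protein while its matching receptor-null mutant does not grow. We will obtain both nulls before screening. Loss of the lawn will not qualify a plate, because cells at a transferrin drop can still grow without a receptor, probably on released iron. Purifying the protein by size exclusion is no safeguard. Counting such growth would inflate the number of receptor-positive isolates and could wrongly exclude the lipoprotein.

**Calibration.** The reference and nulls will be plated across 10–50 µg/ml Desferal. Each plate will receive 100 µl of log-phase culture adjusted to OD600 0.05, without prior starvation. We will pipette 5 µl of each iron-loaded protein (50 mg/ml) straight onto the surface, with buffer and human transferrin as controls. Lactoferrin, which retains iron better, will be assigned its own range.

**Comparisons.** Isolates will be compared well above the lowest qualifying concentration. The lipoprotein mutant will be examined at the lowest and highest qualifying concentrations for both proteins. Each patch will be suspended in 1 ml of buffered saline for an OD600 reading, with five or six replicates per condition.

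**Run rejection.** Every run will carry the nulls. Growth of a null on its matching protein voids that comparison, which will be repeated with more Desferal.

**Interpretation.** Failure at the highest concentration alone will not establish that the lipoprotein is part of a receptor. Residual growth where the null has none, or a defect on both proteins, will be treated as suggesting an indirect contribution. Complementation and double mutants will test that assignment.

**Uncertainty.** Our starting range is borrowed from *M. catarrhalis*, scored by eye in a single strain background and medium, without measurement of iron release. Our calibration takes precedence and will be repeated for any new reference strain, medium or dose.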